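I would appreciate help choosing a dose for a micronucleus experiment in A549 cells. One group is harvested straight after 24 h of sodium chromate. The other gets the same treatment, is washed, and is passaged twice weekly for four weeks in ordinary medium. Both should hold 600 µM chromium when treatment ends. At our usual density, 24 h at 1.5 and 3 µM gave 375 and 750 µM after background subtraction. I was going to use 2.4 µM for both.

A hasty answer would see four weeks of passaging, cut the first group's dose to a third, and leave those cells well short of your target. Such a reduction can be appropriate when matching cells that remain in chromate for weeks, since their burden can settle far below its first-day value. Your cells spend those weeks in ordinary medium. Both groups are exposed for 24 h and matched at the end of that day, so ordinary interpolation is right.

1. Check proportionality. Dividing 375 by 1.5 and 750 by 3 gives 250 in each case, and your target lies between the measured points.

2. Calculate the dose as test dose × target burden / test burden. This gives 3 × 600/750, or 2.4 µM, as you proposed.

3. Seed both groups from one suspension, using the density and medium volume of your dose test. Treat them together from one batch of medium, and include untreated controls and spare wells for chromium analysis.

4. At 24 h, wash and harvest the spare wells. Count the cells, measure their mean volume and digest them. Divide the chromium amount by the product of cell number and mean cell volume, then subtract the untreated value.

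5. Compare the result with 600 µM. If it differs by more than your usual replicate scatter, check the stock and counts, then rescale the dose for both groups in the next run.

6. Harvest the first group and carry the second forward, passaging untreated controls alongside it so that culture age is accounted for.

Chromium per cell will fall during recovery as the cells divide. You can measure it at week four if that helps you interpret the micronuclei, but the decline does not alter the dose needed to give both groups the same starting load.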